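Can something pass inspection and still fail at its job? After months of storage, algae may retain a respectable fluorescence ratio, a common index of photosynthetic health, with no measurable electron transport. The index reflects only the potential efficiency of whatever machinery still glows.

In mutant fruit flies, the actin cones that separate bundled sperm can complete their journey while leaving many sperm without individual membranes. Both inspections overrate performance, because they omit a requirement that can fail independently.

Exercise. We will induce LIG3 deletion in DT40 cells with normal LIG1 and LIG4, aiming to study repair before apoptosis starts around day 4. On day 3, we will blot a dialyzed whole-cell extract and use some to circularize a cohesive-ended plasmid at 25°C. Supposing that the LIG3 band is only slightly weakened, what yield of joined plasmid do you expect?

Solution. The band corresponds to the fluorescence or the moving cones, and ligation to electron transport or membrane wrapping. A prediction from the band is therefore liable to be too high, and would encourage postponing the repair study into apoptosis.

The size of the gap must be learned by experiment. In DT40, joining can be nearly undetectable by days 2 to 3 while the band remains, for reasons still unknown. LIG1 and LIG4 support repair in cells but contribute little to this reaction. Expect very little product, but check, since laboratories do not all agree.

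Compare 0.5 to 2 µg of induced and control extract daily, each with 50 ng of plasmid for one hour, and score apoptosis. About 5 ng of purified LIG3 should revive an inactive extract. Study repair between the collapse of joining and the onset of apoptosis, typically on days 3 and 3.5, even with the band present.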